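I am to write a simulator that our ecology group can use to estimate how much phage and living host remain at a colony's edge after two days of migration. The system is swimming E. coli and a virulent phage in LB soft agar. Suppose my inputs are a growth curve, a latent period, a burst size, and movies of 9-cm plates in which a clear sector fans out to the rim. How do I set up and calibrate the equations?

If I tune the equations to keep that fan opening, the two-day estimates may describe a state that never exists. Such sectors typically heal: the flanks meet, and only a slender infected zone rides on with the front. Healing can take around 30 hours, so the movies may stop too early to distinguish a good model from a bad one.

First I need a longer record. I'll request 24-cm plates with 200 ml of LB at 0.25% agar, with 1 μl of host at a corner and 1 μl of phage 2 cm farther in. They should cover no phage and a few through at least 10,000 plaque-forming units, get mineral oil after an hour, and be scanned every 10 minutes for two days.

Then I'll write a reaction-diffusion-advection model as follows.

1. I'll pass infected cells through a chain of stages. A single stage makes the latent period exponential, which lets cells burst unrealistically early and keeps the sector diverging.
2. I'll retain chemotaxis in every infected stage, because phage transport fails otherwise.
3. I'll give nutrient and attractant their own fields. Combining them produces falsely straight boundaries.
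4. I'll tie lysis to nutrient R, with rate ηR/(R+K) and burst size 1+βR/(R+K). Here K is the half-saturation constant, while η and β set the maxima. Without this dependence, clearing spreads too fast behind the front.
5. I'll switch off phage reactions wherever a grid site holds less than one virion.
6. I'll adjust chemotactic strength and bacterial diffusion to match the measured front speed.

This costs extra variables, but it reproduces widening, rejoining and stable travel. The dose needed for transport still has to come from the bench.

I'll compare simulated gap widths with the full-length scans and have the trail tips tested for phage. The group gets its two-day estimates only after the model agrees with both.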